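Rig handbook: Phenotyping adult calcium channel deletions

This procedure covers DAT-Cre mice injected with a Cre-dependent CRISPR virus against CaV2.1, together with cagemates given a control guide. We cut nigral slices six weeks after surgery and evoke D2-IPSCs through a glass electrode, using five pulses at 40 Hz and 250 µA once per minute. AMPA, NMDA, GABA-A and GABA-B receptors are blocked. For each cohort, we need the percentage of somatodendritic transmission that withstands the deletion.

A straight ratio of edited to control peaks is customary, but it reads high because the electrode also drives unedited norepinephrine axons that activate D2 receptors. After a severe deletion, this normally minor input can approach half the signal. That estimate is tentative, so measure it in each cohort.

1. Wait five minutes after break-in for the recording to settle, then average three stable peaks (B).
2. Perfuse 1 µM UK14,304 for about eight minutes and average three plateau peaks (U). This engages α2 autoreceptors and inhibits the unwanted input. **Always treat controls too**, since their currents also contain it.
3. Perfuse 1 µM idazoxan instead for eight minutes and average three peaks, because only recovery separates a drug effect from a fading cell.
4. Compare losses. A spared input should cost both groups similar picoamperes, and edited cells a greater percentage.
5. Log 100 × mean U(edited) / mean U(control) next to the B ratio. Average and bootstrap by mouse, because cells from one animal are not independent.
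6. Interpret any remainder cautiously, as some channels may persist.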